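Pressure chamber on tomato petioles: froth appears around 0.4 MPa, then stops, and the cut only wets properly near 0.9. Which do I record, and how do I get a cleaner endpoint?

Record 0.9 MPa (a water potential of −0.9 MPa), provided that is when sap first wells steadily from the vascular bundles. Froth that stops is usually gas pushing through air spaces, carrying liquid from damaged cells.

For a cleaner endpoint:

- Bag the leaf before cutting, make one clean razor cut, and measure promptly without retrimming.
- Tighten the gasket just enough to seal, with little petiole protruding, since tomato crushes easily.
- Pressurize at about 0.01 MPa per second near the endpoint.
- Blot the froth and watch the bundles with a lens from the side, wearing eye protection.

If unsure, drop the pressure by 0.1 MPa and raise it again. True sap retreats and returns at nearly the same reading. If froth persists, try a softer gasket and a fresh leaf.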